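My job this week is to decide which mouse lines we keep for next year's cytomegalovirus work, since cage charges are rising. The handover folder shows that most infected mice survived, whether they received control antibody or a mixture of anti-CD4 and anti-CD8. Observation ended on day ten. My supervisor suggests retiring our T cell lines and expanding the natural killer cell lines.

That decision rests on a comparison that can miss subset effects. Half a T cell response sometimes does more harm than none, so either antibody alone might have lowered survival. Day ten is also too early to judge resolution.

I will keep the lines until we run control, each antibody separately, and the mixture together in one adequately sized experiment. We will follow survival and daily weight, then measure survivors' tissue virus at three weeks. Such reversals appear in some settings and not others, so those four groups must settle it for ours.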